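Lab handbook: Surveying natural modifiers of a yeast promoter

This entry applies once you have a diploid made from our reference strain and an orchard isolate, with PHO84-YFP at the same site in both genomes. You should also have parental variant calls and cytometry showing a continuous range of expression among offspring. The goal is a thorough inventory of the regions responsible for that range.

Sorting the first spores can make the trait look deceptively simple, because adjacent alleles with contrary effects conceal each other.

1. Sporulate, then randomly mate and resporulate twice, using large, unselected populations. This step matters most, since crossovers expose hidden loci and tighten their intervals.
2. Gather over a million haploids of a single mating type to preserve diversity and prevent mating.
3. Sort about 100,000 per 5% tail, correcting YFP for size to avoid mapping size instead.
4. If time remains, regrow and re-sort twice. This chiefly boosts existing signals, so never trade a meiosis for it.
5. Sequence the tails, with before-and-after controls from a fluorescence-blind sort to measure noise.
6. Calculate G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts. Attach the frequency difference's sign to keep opposing neighbors distinct, then tricube-smooth across 40 kb.
7. Call extrema, starting at ±5. Divide control calls by experimental calls to estimate the false discovery rate.
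8. Compare with a one-meiosis population and an independent replicate, because outcomes differ among labs and three meioses may not be optimal.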